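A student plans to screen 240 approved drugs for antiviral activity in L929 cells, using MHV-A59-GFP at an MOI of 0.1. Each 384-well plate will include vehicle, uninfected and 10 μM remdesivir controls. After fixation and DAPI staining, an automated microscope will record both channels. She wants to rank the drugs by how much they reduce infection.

**1. What could a ranking based on GFP overlook?**

It could overlook syncytia that appear only as clustered nuclei without fluorescence. These do occur in this infection, most likely through loss of GFP from dying cells, and they are scored as uninfected. They have yet to be quantified or all confirmed as infected, fused cells.

**2. How should she collect and score the images?**

She should fix around the GFP maximum at 20–24 hours, after confirming in a pilot that Annexin V has not yet risen sharply. She should then record GFP area, cell number and the number of unusually compact DAPI clusters exceeding 40 μm across. That count responds to antivirals, so remdesivir should bring it toward a low uninfected background.

**3. Should the extra count influence her choice of hits?**

Better accuracy can't be assumed, so she should first compare nonfluorescent clusters in infected and density-matched uninfected wells. Equal numbers call for retuning or antigen staining, while very few mean that GFP and nuclear counts will do. If they are frequent and infection-specific, she should judge hits on all three readouts.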